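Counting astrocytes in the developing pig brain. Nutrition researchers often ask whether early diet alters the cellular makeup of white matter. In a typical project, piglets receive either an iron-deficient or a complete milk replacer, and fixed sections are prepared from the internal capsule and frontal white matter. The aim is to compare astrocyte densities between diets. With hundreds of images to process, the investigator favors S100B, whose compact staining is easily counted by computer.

A marker must first label the cells being counted. Within a single mouse tract, S100B can range from nearly complete labeling to missing about a third of astrocytes, so its reach in pigs needs checking locally. For each region and diet, co-stain for S100B, GFAP, SOX10 and DAPI. After excluding SOX10-positive cells, divide each marker's count by the number positive for either. This gives its maximum possible coverage. Choose a marker that scores high and alike on both diets, even if counting takes longer. Otherwise, altered expression may pass for altered cell number.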